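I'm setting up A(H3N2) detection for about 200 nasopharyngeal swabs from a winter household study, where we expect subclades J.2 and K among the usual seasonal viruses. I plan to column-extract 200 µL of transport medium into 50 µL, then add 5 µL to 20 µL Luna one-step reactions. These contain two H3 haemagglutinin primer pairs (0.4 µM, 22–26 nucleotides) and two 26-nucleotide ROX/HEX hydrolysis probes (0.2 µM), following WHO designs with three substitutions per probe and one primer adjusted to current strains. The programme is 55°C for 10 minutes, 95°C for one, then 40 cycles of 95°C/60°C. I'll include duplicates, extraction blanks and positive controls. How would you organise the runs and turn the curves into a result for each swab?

A hydrolysis probe gives a rising signal when it binds within a product being amplified, so a positive requires two primers and a probe to match. Could your substitutions let other seasonal viruses through? H1 and influenza B haemagglutinins differ far too much from H3 for a few changes towards current H3 strains to allow that at 60°C. Probe background should give flat or drifting traces, also visible in blanks.

Use five 96-well plates, each holding 40 swabs in duplicate, leaving 16 wells for extraction blanks, no-template controls and positives, including a weak one. Prepare master mix in a clean area and add positives last. Run an initial dilution series to establish efficiency and the detection limit, and test each extract for human RNase P to check sampling and inhibition.

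Set each channel's threshold in the exponential phase and apply it consistently. Accept plates with negative blanks and positives within roughly one cycle of their usual Cq. Then call each swab:

- **Detected:** Both duplicates give sigmoidal curves for either H3 target within your cutoff, provisionally about Cq 37.
- **Not detected:** Neither target amplifies, and RNase P passes.
- **Inconclusive:** Curves are late or duplicates disagree. Re-extract, and call it positive if amplification repeats.
- **Invalid:** H3 and RNase P both fail, so repeat the extraction.

Report the call with each target's mean Cq. Positives are A(H3N2), with J.2 versus K assigned by sequencing.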